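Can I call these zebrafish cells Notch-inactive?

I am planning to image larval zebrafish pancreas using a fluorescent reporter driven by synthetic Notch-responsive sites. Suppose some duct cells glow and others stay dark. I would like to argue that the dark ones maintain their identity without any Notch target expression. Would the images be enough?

No, because a blank reporter does not prove that a pathway is off. In the adult fly midgut, the standard synthetic reporter misses weak Notch-dependent expression in stem cells, which E(spl)mβ-lacZ reveals. That makes missed expression a risk in your fish, though it doesn't establish it.

Since your argument requires inactivity, examine an endogenous target or a second reporter in the dark cells, with and without Notch function. Accept faint signal as Notch-dependent only if Notch loss removes it, and read it qualitatively. Until then, call the cells reporter-negative.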